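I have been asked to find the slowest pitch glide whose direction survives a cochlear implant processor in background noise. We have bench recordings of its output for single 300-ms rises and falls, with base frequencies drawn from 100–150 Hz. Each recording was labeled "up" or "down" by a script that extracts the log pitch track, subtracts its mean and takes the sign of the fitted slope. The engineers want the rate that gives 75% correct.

Single-sweep labels cause trouble when a listener answers partly by overall height, calling even a steep fall "up" because it sounds high. That would call for an odd-one-out task with sweeps sharing one range. Here, though, the labels come from a script that removes mean pitch and uses only slope, so nothing in the decision equates high with rising. The up/down data will do as they are. I will fit proportion correct against log rate with a 50% floor, read off the 75% point and report its confidence interval.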